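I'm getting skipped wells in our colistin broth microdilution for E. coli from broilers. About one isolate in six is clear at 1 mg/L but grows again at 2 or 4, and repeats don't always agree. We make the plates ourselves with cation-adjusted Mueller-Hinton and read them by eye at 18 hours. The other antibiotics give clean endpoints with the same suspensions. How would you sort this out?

I'd suspect the plates first, because colistin sticks to plastic and small preparation differences give erratic wells. Use untreated polystyrene, fresh colistin sulphate dilutions corrected for potency, minimal transfers and no polysorbate.

Run several problem isolates in triplicate on your plates and a commercial broth panel, alongside ATCC 25922 and the mcr-1 positive NCTC 13846 (usually 4 mg/L). If only your plates skip, preparation is the cause.

If the same isolates skip on both, subculture the wells that regrew, identify the growth and repeat the MIC. Another species means contamination, so repurify. E. coli with a raised MIC suggests a resistant subpopulation, which population analysis can confirm.

Meanwhile, repeat tests with skips rather than reading the first clear well, and send persistent offenders for reference testing, including mcr PCR.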